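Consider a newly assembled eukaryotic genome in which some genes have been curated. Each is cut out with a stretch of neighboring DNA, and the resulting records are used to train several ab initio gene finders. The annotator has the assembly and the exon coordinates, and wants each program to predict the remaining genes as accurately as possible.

Each record supplies two kinds of evidence. The gene trains the coding, intron and splice models, while its flanks train the intergenic model. An exon is called when a gene structure containing it outscores the alternatives, including intergenic DNA. Changing the flanks can therefore change predictions even with identical genes. Longer flanks might shift background composition or include unannotated coding sequence, though neither explanation is established.

Programs build their models differently, so accuracy is a function A(p, L) of both program p and flank length L. It follows that L must be chosen separately for each p. SNAP can lose as much from long flanks as it gains from several times more genes, whereas GlimmerHMM may benefit slightly.

To estimate A, train every program on identical genes at L = 250, 500 and 1,000. Predict across chromosomes, scoring within withheld genes' coding spans. For exon accuracy, divide exact matches by reference exons for sensitivity and by predicted exons for specificity. Take each program's best L, confirm it by resampling, and evaluate once on an untouched chromosome.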